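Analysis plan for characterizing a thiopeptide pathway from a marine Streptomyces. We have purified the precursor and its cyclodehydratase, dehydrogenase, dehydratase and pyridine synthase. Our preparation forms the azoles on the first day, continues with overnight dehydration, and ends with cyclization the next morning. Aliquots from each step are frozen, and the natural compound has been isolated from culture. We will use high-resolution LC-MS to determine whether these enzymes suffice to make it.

Predictions will follow from when the pyridine synthase enters the reaction. Here it is absent during dehydration, so even serines that survive in nature may have time to react. Native azoles are no guarantee against this. A search confined to the natural mass could therefore make a complete enzyme set look defective.

1. We will count every serine left after azole formation and predict that many dehydrations, listing threonines as possible further sites. Disfavored positions will be considered slow until shown to be inert.

2. We will measure the linear intermediates, allowing losses of 20.026 Da per azole and 18.011 Da per dehydration. This establishes the water count before cyclization.

3. We will calculate the neutral product as modified precursor minus leader amide minus 18.011 Da.

4. We will extract the predicted mass, the native mass and at least one water above and below it, using windows of about 0.1 m/z. The spacing at charge two is 9.005. We will also trace the leader amide and search about ±100 m/z around the quadruply charged precursor for stalled material.

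5. We will place extra or missing dehydrations by MS/MS. A native assignment will require retention time and fragmentation matching the isolated compound.

6. We will run two further schedules. One will receive dehydratase and synthase together after azole formation. The other will contain everything from the start: 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C.

By analogy with lactazole, our original schedule should give mainly a lighter product, the two-stage schedule a product one water heavier than native, and the simultaneous reaction the natural compound. Competition between dehydration and ring closure is an inference from that single pathway, and some pathways do work azoles first. We will therefore judge sufficiency only after examining all three schedules.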